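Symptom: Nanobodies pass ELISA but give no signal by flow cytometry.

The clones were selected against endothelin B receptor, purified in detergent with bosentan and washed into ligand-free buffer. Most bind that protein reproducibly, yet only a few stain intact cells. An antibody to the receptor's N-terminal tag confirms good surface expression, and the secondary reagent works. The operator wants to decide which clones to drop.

Dropping the negatives now could throw away extracellular binders, including possible allosteric modulators. Some nanobodies bind cells only when the receptor holds a specific ligand, often the one from purification. Thorough washout before selection does not exclude this.

**Remedy:** Rerun every clone with vehicle and with bosentan itself. Also include any expression ligand, an agonist, and two or more dissimilar antagonists, since a clone can depend on a drug it never encountered.

Treat cells with 10 µM ligand at 4°C for 30 minutes. Mix 1:1 with 500 nM nanobody and leave for one hour. Maintain 5 µM ligand in the washes, secondary stain, and acquisition tube. If Kd exceeds roughly 50 nM, increase the ligand concentrations to preserve about 99% occupancy.

**Interpretation:** Among tag-positive cells, start with a cutoff of fivefold over receptor-negative cells given the same ligand. Keep clones that pass anywhere, and verify drug requirements by titrating nanobody with and without the drug. If a clone fails everywhere, leave its epitope unassigned and stain permeabilized cells, because no ligand will expose a cytoplasmic site on intact ones.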